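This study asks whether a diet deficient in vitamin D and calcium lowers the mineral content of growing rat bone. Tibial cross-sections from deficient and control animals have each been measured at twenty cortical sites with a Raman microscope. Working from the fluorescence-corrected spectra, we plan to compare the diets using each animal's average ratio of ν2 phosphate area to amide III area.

Mineral signal will be quantified by peak fitting, since bone matrix adds a shoulder at 380–410 cm⁻¹. Integrating it could mask a dietary deficit, and pinning the baseline there would sacrifice phosphate. Residual background will instead be anchored near 374 and 500 cm⁻¹. The model for 375–500 cm⁻¹ will comprise an organic Gaussian held near 392 cm⁻¹ plus four phosphate Gaussians seeded at 420, 430, 450 and 460 cm⁻¹, all with non-negative heights and restricted widths. The reported ν2 area will total the phosphate components and leave out the organic one.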